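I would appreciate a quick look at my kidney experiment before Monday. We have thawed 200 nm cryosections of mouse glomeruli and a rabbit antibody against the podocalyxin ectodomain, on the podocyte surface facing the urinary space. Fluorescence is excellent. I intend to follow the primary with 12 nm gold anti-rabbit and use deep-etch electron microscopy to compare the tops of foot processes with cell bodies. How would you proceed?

Go ahead with your primary followed directly by gold anti-rabbit. Sparse gold despite good fluorescence is a concern for epitopes buried in dense matrix, such as the glomerular basement membrane, where an unconjugated bridging antibody can help. Your epitope faces the open urinary space, so the conjugate should reach it readily, and a bridge would add needless distance. Block with BSA, apply the primary, wash, and incubate with gold for two hours before washing and fixing. Include a no-primary section, then compare particle densities on the two surfaces.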